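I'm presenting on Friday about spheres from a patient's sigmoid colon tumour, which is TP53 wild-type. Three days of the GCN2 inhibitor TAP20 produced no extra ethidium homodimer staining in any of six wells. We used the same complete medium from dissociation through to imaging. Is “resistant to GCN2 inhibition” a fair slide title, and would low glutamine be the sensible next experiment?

Say “sensitivity undetermined.” Your medium may contain Y-27632, which can eliminate the core death this drug causes. Wash formed spheres, then repeat TAP20 and vehicle with and without that supplement, checking that withdrawal is tolerated. Compare core staining against each matched vehicle at 72 hours. Killing only without Y-27632 reveals masking. Data are scant and labs differ, so this check matters.

Compact spheres can respond unstarved, apparently provided TP53 works. Low glutamine is exploratory, since inhibition might protect or kill there. Verify drug activity through blockade of starvation-induced ATF4 instead.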